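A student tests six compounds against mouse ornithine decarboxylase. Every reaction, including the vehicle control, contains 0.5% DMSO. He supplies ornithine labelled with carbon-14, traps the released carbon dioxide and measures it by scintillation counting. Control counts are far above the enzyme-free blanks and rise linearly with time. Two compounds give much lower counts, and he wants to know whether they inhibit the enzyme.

**How do these counts arise?** The enzyme releases one carbon dioxide molecule per putrescine formed, so trapped radioactivity tracks turnover.

**When would this much DMSO spoil a readout?** It does so when putrescine is detected by displacing the dye DSMI from cucurbit[6]uril. DMSO competes for that host and should stay at or below about 0.005%. Scintillation counting involves no such host, so that limit does not apply.

**How should he proceed?** He should subtract the blanks and calculate fractional inhibition as 1 − treated/control. Reproducibly lower counts indicate inhibition.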